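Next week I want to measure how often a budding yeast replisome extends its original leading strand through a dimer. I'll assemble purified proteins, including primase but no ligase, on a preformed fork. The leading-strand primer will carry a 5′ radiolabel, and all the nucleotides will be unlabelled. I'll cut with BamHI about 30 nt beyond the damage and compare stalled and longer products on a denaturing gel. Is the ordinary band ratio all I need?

The thing to think about with a cut in this position is the other daughter. In yeast replication without ligase, some lagging-strand daughters survive BamHI cutting just past a leading-strand lesion. That inflates a restart estimate when both daughters incorporate label and everything resistant is counted as re-primed.

My only label is on the end of the leading-strand primer. Okazaki fragments will be made, but they'll be invisible, and it makes no difference whether their daughter is cut or why it might escape. Strands newly primed beyond the dimer will be unlabelled too. Every band I see is my original primer, extended by some amount, which is exactly what I want to measure.

So a product ending at the dimer is a stall, and one extending beyond it has passed the damage. I'll run size markers and an undamaged fork alongside, then divide the signal beyond the dimer by the sum of that signal and the stalled band. I'll go ahead with the single digest and the usual ratio.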